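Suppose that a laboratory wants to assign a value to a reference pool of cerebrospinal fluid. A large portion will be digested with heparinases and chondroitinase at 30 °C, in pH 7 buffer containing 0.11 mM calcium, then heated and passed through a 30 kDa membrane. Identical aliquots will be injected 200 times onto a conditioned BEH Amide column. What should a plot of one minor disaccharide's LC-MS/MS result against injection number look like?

Identical aliquots give random scatter about a constant only if each leaves the instrument as it found it. This preparation sorts its contents by size, so the smallest reaction ingredients accompany the analyte. Wherever such passengers interact with a reusable component, their effects can build, and a low concentration is no guarantee of safety.

Free calcium is such a passenger, and the column is the component. Whether harm follows cannot be deduced, but one laboratory reports that BEH Amide separation deteriorates quickly even at this buffer concentration, with calcium the probable cause. Expect resolution to worsen, then, at a rate that cannot be specified. If the minor disaccharide has a closely eluting isomer, its plot may climb as the two merge. Averaging all the injections would assign the pool too high a value.

To aim for a level plot, add EDTA to 2.5 mM after digestion. It is needed to protect the column even though heating will inactivate the enzymes, and it must not go in earlier, while they are using calcium. Each millilitre of digest takes 53 µL of 50 mM stock. Confirm that this exceeds the combined calcium and magnesium, including the fluid's own. Heat at 95 °C for 10 minutes, centrifuge, and choose regenerated cellulose for the membrane, since polyethersulfone and polypropylene plates can leach polymers. Plot isomer resolution beside concentration, and assign the value only if both are steady.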